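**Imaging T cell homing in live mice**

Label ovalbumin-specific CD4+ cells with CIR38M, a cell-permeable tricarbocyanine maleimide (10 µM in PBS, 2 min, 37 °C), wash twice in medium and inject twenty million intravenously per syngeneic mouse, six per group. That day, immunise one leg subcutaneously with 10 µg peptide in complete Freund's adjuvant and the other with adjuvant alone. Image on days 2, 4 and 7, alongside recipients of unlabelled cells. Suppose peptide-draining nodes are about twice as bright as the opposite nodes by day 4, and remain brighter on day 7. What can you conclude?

Both legs receive adjuvant and draw on the same pool of circulating cells, so the comparison within each mouse accounts for general inflammation and for variation in the number of cells injected. Recipients of unlabelled cells show how much signal is autofluorescence, including any from enlarged nodes.

Reading fluorescence as transferred cells assumes that the dye stays with them. Could it have passed into host cells? Dyes that merely sit in membranes can do this, but a maleimide bonds covalently to thiols on cellular proteins, and the two washes in medium remove unreacted dye. Little remains free to diffuse into neighbours. Phagocytes may acquire some label from dying cells, but those cells must first have reached the node, and label released elsewhere has no obvious reason to favour one inflamed side. Transfer is therefore an unlikely source of a sustained twofold difference.

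Division shares the existing dye between daughter cells without making more. Brightness thus mainly reflects recruitment and retention of the labelled population, and a twofold signal need not mean exactly twice as many cells. Express the result as a background-subtracted ratio between sides for each of the six mice.

You can conclude that the transferred ovalbumin-specific T cells accumulate preferentially in the nodes draining their antigen, beyond the effect of adjuvant alone, and that this preference is established by day 4 and still evident on day 7.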